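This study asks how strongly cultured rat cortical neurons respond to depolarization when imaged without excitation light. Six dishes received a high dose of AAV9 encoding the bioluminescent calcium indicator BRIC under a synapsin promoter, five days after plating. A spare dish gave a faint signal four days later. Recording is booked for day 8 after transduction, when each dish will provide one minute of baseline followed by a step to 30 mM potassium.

Recording will proceed on day 8. An earlier date would be needed with strongly expressed Orange CaMBI 110, which can collect into fluorescent puncta by about day 5, leaving affected cells with little bioluminescence and no response. These dishes express BRIC, a different sensor with one monomeric fluorescent protein, so that deadline does not apply. Allowing a faint signal to build is reasonable.

Cells will be selected for healthy morphology and visible expression before their responses are viewed. We will add diphenylterazine, use identical acquisition settings for all dishes, and subtract a cell-free background from each soma to obtain its luminescence, L(t).

Because the baseline falls as substrate is consumed, each cell's unstimulated frames will be fitted to B(t) = (B₀ − P)exp(−kt) + P. Here B₀ is the starting level, P is the plateau and k is the decay constant. The outcome will be the peak of L(t)/B(t) − 1 after potassium addition. We will average cells within each dish and report the mean and spread across dishes.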